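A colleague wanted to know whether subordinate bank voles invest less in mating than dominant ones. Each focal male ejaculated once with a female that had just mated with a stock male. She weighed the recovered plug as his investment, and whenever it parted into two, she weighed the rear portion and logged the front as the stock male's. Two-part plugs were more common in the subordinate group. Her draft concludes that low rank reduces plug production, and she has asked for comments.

The conclusion does not yet follow, because the weighing rule could create the rank effect. A plug can part cleanly somewhere other than the boundary between ejaculates. In bank voles, the front portion can hold protein from both males, so the rear portion is only some of what the focal male deposited. Since subordinates had more two-part plugs, their output is more likely to have been understated.

She should retain the position and mass of each portion, with the total, but enter both males' individual masses as missing. These matings should leave the mass comparison, with the number reported for each rank. They can stay in an analysis of retention, marked as unconfirmed where she judged by eye. No correction factor exists, and even intact plugs, though usually the second male's, are sometimes fused.

To test rank properly, she should weigh a plug from each male in a single mating after at least a week's rest. Seminal vesicle mass is an alternative, provided she first shows that it predicts single-male plug mass in her colony.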